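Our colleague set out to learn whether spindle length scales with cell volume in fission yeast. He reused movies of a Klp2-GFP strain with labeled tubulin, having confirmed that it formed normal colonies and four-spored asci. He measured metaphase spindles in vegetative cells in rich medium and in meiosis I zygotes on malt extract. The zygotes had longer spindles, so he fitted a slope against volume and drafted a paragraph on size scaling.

The slope cannot yet be attributed to volume. Klp2-GFP can itself lengthen the meiosis I metaphase spindle, which would inflate exactly this relationship. Partial loss of motor function should be expected in that division despite good colonies and asci, since abnormal spindles often finish the job. This fusion can also alter mitotic dynamics, so both ends of the fit are in doubt.

The essential revision is to refit using cells with untagged Klp2 and the same tubulin label. He should film both strains in his two conditions and add vegetative cells from the mating pad, because his comparison also changes the medium. Stacks should be one minute apart and run three to four hours, capturing breakdown.

With around 20 cells per group, he should cut each trace into assembly, plateau and elongation, then compare lengths, durations, velocities and defects, including delayed bipolarity. The old movies remain usable only for phases and conditions in which the strains match. Constructs vary, so he must measure his own tag's effect instead of borrowing a correction.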